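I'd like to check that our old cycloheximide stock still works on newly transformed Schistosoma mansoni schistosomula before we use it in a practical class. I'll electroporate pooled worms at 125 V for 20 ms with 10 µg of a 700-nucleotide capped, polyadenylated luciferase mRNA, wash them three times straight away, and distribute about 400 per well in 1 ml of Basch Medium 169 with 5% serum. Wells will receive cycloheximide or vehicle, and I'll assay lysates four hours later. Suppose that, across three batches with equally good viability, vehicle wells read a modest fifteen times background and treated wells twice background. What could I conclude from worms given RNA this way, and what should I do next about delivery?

What would I actually have measured? Taking background as one, the net signal falls from 15 − 1 = 14 to 2 − 1 = 1, a reduction of 13/14, or about 93%, with the effect seen across three batches.

Could RNA stuck to the outside of the worms produce that light? No, because RNA must be translated first, and neither the medium nor its serum provides a working translation system. Contaminating bacteria are a poor explanation too, since they would translate this message badly and their ribosomes are insensitive to cycloheximide. Substantial fungal expression within four hours in freshly washed worms is implausible.

Could the treated worms simply have received less RNA, or died? I electroporate them as a pool before dividing them, so delivery should be comparable, and viability is equally good. Cycloheximide is also not expected to inhibit luciferase appreciably in a lysate, whereas blocking its synthesis is exactly what the drug should do.

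Does the modest signal mean delivery was inadequate? It might come from a minority of worms, or mainly from cells near the surface, and a lysate cannot tell me which. That would matter if I were claiming expression throughout the animal. Here I need only enough translation to see it inhibited, and fifteen times background provides that.

Should the remaining signal worry me? Some luciferase could be made during the washes and before the drug takes effect, or inhibition could be slightly incomplete. Neither changes the practical result, although one concentration cannot show that the stock retains all its original potency.

What would I decide, then? I would conclude, with high confidence, that the RNA reached translating cells in the schistosomula and that the old stock strongly inhibits their protein synthesis at the concentration tested. I would leave delivery as it is and use the stock at that concentration in the class, expecting a similarly clear difference.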